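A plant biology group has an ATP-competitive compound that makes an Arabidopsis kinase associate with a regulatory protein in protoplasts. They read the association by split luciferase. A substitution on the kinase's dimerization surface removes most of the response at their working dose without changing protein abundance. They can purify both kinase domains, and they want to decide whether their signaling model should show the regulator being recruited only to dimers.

Start with what produces the light. To a first approximation, the induced signal is S = A × f, where f is the fraction of kinase carrying compound and A is the response at full occupancy. The model concerns A, but the experiment reports only the product.

For simple binding at free concentration D, f = D/(D + K), where K is the apparent dissociation constant. If the substitution multiplies K by r, then:

S(mutant)/S(wild type) = [A(mutant)/A(wild type)] × (D + K)/(D + rK).

At low doses, the last factor approaches 1/r. Fivefold weaker binding could thus remove four-fifths of the signal with A unchanged. The factor approaches one when both proteins are saturated. Distance from the pocket does not guarantee that r is one, since interface and pocket may be conformationally coupled. Whether they are in this kinase has to be tested.

1. Measure r first, for every compound. Determine a fluorescent ATP-site tracer's Kd on each purified domain, displace it with compound, and calculate Ki = IC50/(1 + [tracer]/Kd). Keep protein well below the IC50, because depletion hides differences.

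2. Measure compound-induced dimerization of both forms in protoplasts across the readout doses, since the mutant may still pair.

3. Calculate mutant-to-wild-type ratios for Ki, dimerization EC50 and recruitment EC50, and compare raw amplitudes. Where binding is weaker, extend dosing at least r-fold if solubility allows.

4. Read the results together. Weaker binding confounds a lost response, and surviving dimers make a retained response inconclusive. With binding preserved and dimers eliminated, loss supports dependence and retention supports independence.

5. Check whether a dimer-enhancing mutation raises recruitment without compound, and whether dimerization and recruitment potencies correlate across compounds. Neither proves necessity.

Do not divide the cellular shift by r, because an isolated domain only approximates the protein in cells. Even a much larger shift is just suggestive until cellular occupancy is shown to be comparable. If no mutant passes both controls, mark the requirement as unresolved.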